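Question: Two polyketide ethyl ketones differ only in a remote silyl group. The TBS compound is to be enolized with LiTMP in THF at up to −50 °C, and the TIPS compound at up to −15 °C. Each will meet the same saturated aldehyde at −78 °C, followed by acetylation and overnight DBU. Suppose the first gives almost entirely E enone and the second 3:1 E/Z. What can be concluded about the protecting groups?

Model answer: The sequences share their final steps but differ in how an intermediate is generated. A common ending need not cancel that difference, because precursors formed in different proportions may each react with a different selectivity.

Here the silyl group is confounded with enolate temperature. In related ketones, warming above −30 °C can itself give about 3:1, perhaps by altering the aldol diastereomer mixture. Blaming TIPS could mean abandoning a perfectly good protecting group.

Nothing can yet be assigned to the substituent, since enolization temperature can control geometry and DBU need not converge on E. Enolize both ketones with 2 equivalents of LiTMP for 30 minutes at −78 °C and 20 minutes at an internal −50 °C. Complete both sequences and compare crude β-vinyl integrals. If temperature was responsible, both should now strongly favour E.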